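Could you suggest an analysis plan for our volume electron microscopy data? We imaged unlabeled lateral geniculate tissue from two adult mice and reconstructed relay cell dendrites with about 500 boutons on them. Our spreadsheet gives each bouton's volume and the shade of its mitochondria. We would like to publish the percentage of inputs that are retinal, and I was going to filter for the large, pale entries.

Go back to the images first, because your filter can also admit F2 boutons. These interneuron dendritic terminals reach retinal sizes and sometimes have pale mitochondria.

Reopen all pale or ambiguous entries, including small ones. Reclassify any that both give and receive synapses as F2. Trace the others, rejecting those that arise from dendrites with presynaptic sites and accepting those on axons with consistently pale mitochondria. List unclear cases separately.

Until then, call your percentage putative and possibly inflated. Findings differ among labs, so tally how many of your pale entries prove to be F2.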